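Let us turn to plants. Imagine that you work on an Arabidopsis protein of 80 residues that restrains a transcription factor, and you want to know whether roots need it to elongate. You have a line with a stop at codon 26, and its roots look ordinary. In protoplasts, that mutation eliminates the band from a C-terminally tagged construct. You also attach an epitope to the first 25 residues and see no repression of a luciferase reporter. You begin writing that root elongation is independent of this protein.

Now ask which of those protoplast experiments examined the molecule in your plant. Neither did. The antibody recognizes something the ribosome never reached, and the luciferase assay tested a fusion. On a peptide this short, even a small epitope can upset folding, binding or localization. The plant's own fragment might be fully active. Support for that possibility is slim and gives us no frequency for plants, which is why you measure it.

So you make an allele that produces nothing, remembering that downstream in-frame starts can supply products too. You transfect four constructs side by side: wild type, the exact stop allele without any fusion, your new null and empty vector. Keep their transcripts as similar as you can.

After normalizing luciferase, divide null minus mutant by null minus wild type. An answer around zero suggests that repression is lost. An answer around one says your supposed knockout still works.

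Then grow plants carrying a true null. Ordinary roots justify your sentence for those conditions. If only those plants have short roots, test whether the untagged fragment rescues them.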